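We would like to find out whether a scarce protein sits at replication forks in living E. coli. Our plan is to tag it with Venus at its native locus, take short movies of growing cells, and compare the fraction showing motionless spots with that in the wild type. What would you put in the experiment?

Add a strain expressing Venus alone, made by deleting your protein's coding sequence from the fusion while retaining its expression signals. Wild-type cells miss an important background: free Venus from the recG or rep promoter produces motionless, fork-like spots in around 30% of growing E. coli, versus under 1% untagged. Labs disagree on this, so test it yourself. Match brightness and settings, include washed stationary-phase fusion cells in salts, and score three or more experiments blind. Claim fork binding only if the growing fusion exceeds both Venus alone and those resting cells beyond replicate variation.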